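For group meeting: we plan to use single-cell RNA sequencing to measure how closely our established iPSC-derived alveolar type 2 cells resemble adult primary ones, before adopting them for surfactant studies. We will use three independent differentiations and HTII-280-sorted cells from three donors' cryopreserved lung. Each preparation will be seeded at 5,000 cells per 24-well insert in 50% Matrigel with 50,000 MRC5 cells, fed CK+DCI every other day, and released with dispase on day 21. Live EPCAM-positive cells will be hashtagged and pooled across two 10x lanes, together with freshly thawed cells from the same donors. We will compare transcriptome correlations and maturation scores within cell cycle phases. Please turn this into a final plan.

Giving both cell types the same culture looks fair, but we should think about what that culture does to each. CK+DCI drives proliferation through Wnt activation and can hold back maturation, so cultured primary cells may drift towards our iPSC-derived ones. The freshly thawed cells should reveal that drift, and comparing within cell cycle phases limits similarity due simply to division. Dispase and thawing each provoke stress transcripts, though these are fairly recognisable and unlikely to erase large differences in the surfactant programme. Pooling hashtagged samples across both lanes takes care of lane effects.

The MRC5 cells are harder to dismiss. They are there to support primary cell growth, and EPCAM sorting will remove nearly all of them, but it cannot undo three weeks of their signalling. At ten fibroblasts per epithelial cell, they will consume nutrients, remodel the Matrigel and secrete growth factors, probably including TGF-beta family ligands. That could shift our iPSC-derived cells towards a transitional state with less surfactant expression, or conceivably mature them. We can't be sure of the direction.

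This matters because iPSC-derived type 2 cells normally grow in CK+DCI without feeders, which is presumably how we would use ours. Every iPSC-derived sample in the present design has been exposed to fibroblasts, so we could accept or reject the model on a state we would never work with. The fresh reference cannot tell us whether a shortfall belongs to the cells or to the co-culture.

So we will keep the plan and add a feeder-free arm from each of the three differentiations, at our usual maintenance density, harvested on the same day and hashtagged into both lanes. Adoption will rest on how that arm compares with freshly thawed primary cells, treating differentiations and donors as the replicates, while the co-cultures will show how alike the two types become in a shared environment.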